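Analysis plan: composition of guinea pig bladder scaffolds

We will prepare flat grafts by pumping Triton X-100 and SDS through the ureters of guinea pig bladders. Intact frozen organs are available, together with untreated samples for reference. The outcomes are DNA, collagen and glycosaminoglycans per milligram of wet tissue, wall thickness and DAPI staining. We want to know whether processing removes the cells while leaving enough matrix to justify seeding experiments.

Every bladder will have its apex excised before perfusion, so that fluid crosses the lumen and exits unimpeded. Relying on the urethra would save a cut, but in rat bladders the resulting filling doubles or triples residual DNA, thins the wall and strips much of the matrix. We could then wrongly blame the detergents for a drainage fault.

Operators will record any swelling or pooling and immediately clear or widen the outlet. Because rat settings are not established for larger bladders, a pilot will determine flow and exposure times and check that open drainage preserves the wall in this species.

All contents will be reported on a dry basis, calculated as wet-weight content divided by (1 − water fraction), since hydration can distort comparisons. Success will require no visible nuclear material, DNA below 50 ng/mg dry weight, and near-native thickness, collagen and glycosaminoglycans.

A thin wall with nuclear staining will trigger a drainage review first. Only then will we select the shortest SDS exposure that clears nuclei, adding nuclease if DNA remains high. Extract cytotoxicity testing will precede seeding.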